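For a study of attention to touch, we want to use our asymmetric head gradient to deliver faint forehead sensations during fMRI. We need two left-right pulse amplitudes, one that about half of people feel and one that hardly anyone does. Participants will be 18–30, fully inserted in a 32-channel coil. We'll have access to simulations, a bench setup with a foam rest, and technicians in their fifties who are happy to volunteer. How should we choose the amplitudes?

Best answer: Start by asking whether your calibration will reproduce the conditions of the experiment. A stimulus set near threshold is vulnerable to anything that shifts that threshold, and differences in placement or age can shift it consistently across a whole group.

Calibrating on the bench would combine older volunteers with heads that are probably too far out, as the shoulders only block inward error. Both amplitudes would probably come out too strong. Your faint stimulus could be obvious, and your supposedly unfelt control could be felt, spoiling the contrast.

The left-right axis that gives you facial sensations is the one whose scanner threshold can be far below bench and simulated estimates, even if the other axes roughly check out. It rises particularly steeply with age and footward position, by about 20 mT/m per centimeter in one coil.

Calibrate it inside the scanner with 20–30 people aged 18–30, using your 32-channel coil at full insertion. Measure glabella offset on localizers, increase amplitude to first sensation at your chosen rise time, and refine in small steps. Fit felt versus unfelt trials by logistic regression with age and offset, keeping nonresponders. Read both amplitudes from that curve, and confirm the same head position by imaging in every experimental session.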